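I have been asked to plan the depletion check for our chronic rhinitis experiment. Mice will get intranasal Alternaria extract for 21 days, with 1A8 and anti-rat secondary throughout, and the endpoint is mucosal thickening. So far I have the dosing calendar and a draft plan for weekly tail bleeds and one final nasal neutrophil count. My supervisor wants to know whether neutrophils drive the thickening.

What would that final count tell me? Nasal neutrophils include Siglec-F+ and Siglec-F− cells, and weeks of this treatment may suppress the former more reliably. A mediocre total could conceal the near disappearance of one population. I need a separate answer for each at every harvest. Tail bleeds cannot supply it, since the Siglec-F+ cells sit almost entirely outside vessels.

I will collect noses on days 7, 14 and 21 from treated mice and Alternaria-challenged isotype controls, with naive animals for baseline. Shortly before euthanasia, I will inject fluorescent anti-CD45 intravenously to mark circulating cells. If extract reaches the lungs, I will process them separately.

Surface staining, including Siglec-F, comes first. Then I will fix, permeabilise and stain Ly6G inside the cells, because injected 1A8 covers the surface epitope. My gate will be live, single, intravenous-label-negative leukocytes positive for CD11b and intracellular Ly6G, divided by Siglec-F against a fluorescence-minus-one control. Siglec-F+ Ly6G− cells are eosinophils. Neither Siglec-F nor CD11c can go in the dump channel, or I would discard neutrophils. In controls, I will confirm that the Siglec-F+ subset has more CXCR2, CD11c and CD49d, and less CD62L.

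The table matters most. Each subset gets its own percentage and absolute count for every tissue and day, beside the totals. Depletion is 100 × (1 − mean treated count / mean same-day control count), with a confidence interval, and each subset must meet our success threshold by itself.

If thickening is unchanged, any subset that persisted remains a candidate. If it lessens, the depleted subset is implicated, though I cannot give it sole credit when the antibody targets both. Evidence for uneven depletion is thin and mixed, so I must measure its direction and size in our allergy model.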